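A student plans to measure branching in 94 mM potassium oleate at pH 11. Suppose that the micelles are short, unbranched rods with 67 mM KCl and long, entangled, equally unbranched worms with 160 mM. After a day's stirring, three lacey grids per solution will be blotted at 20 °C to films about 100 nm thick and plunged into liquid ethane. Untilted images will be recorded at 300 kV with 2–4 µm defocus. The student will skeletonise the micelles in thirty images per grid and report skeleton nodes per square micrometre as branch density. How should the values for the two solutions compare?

An untilted image projects the whole film onto one plane, so micelles at different depths can cross and produce skeleton nodes. The size of that effect depends on how much micellar length the film holds. At 94 mM, oleate occupies roughly 3% of the volume, and nearly all of it is micellar at either salt concentration. Cylinders about 4 nm across then supply roughly 200 µm of length per square micrometre of a 100 nm film. Their summed projected area is around 80% of the image, so overlap is pervasive.

For randomly oriented lines, crossing density is approximately the square of projected length per area divided by π. This gives roughly 10,000 crossings per square micrometre, spaced less than 10 nm apart along each micelle. It is tempting to expect many crossings from entangled worms and few from short rods, but the estimate depends on total length, which is essentially the same in both solutions. Cutting worms into rods a few tens of nanometres long leaves each rod crossing several others.

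The spacing is also close to the micelle width and to the blurring scale at 2–4 µm defocus. Neighbouring crossings will merge, so the count will tend to saturate at a level set by image processing. Blotting may align the worms and reduce their crossings, while thickness matters strongly: a 30% increase gives about 70% more crossings before saturation. These effects could outweigh any influence of micelle length.

Both solutions should therefore give large and broadly similar values, probably thousands of nodes per square micrometre, although true branch density is zero in each. The worms need not score higher, and any difference would not indicate branching. Measuring branches requires cryo-electron tomography to establish three-dimensional connections, or individual verification of three-armed junctions in much thinner, sparsely populated regions.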